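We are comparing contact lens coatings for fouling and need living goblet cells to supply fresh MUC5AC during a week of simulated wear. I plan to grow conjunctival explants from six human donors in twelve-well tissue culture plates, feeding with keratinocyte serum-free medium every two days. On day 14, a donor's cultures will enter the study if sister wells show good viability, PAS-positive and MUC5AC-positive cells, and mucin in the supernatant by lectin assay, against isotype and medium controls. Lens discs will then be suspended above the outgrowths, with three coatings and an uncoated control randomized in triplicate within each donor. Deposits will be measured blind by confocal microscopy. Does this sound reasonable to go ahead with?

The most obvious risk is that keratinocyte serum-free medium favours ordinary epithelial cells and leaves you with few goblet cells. To see whether your entry checks cover that, imagine a culture whose remaining goblet cells stopped making mucin a week earlier. Would it fail any of them? The cells could be alive, their stored granules would stain with PAS and antibody, and gradual discharge could keep the supernatant positive. That donor might qualify while supplying only a dwindling remnant. Randomization and blinding would not help, since every disc would share the shortage.

I cannot tell from the plan how fast production might fade, so I would measure it before starting. In a small pilot, compare each donor's uncultured epithelium with outgrowth alone at one, two and three weeks. Follow MUC5AC messenger RNA, which reflects current expression much more closely than stored protein does, and check by blotting that full-size mucin persists. Trust a negative PCR only when the reference genes and fresh sample amplify.

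Start the wear study if both measures hold up. If they fall away, change the culture system and retest it, even if staining remains convincing.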